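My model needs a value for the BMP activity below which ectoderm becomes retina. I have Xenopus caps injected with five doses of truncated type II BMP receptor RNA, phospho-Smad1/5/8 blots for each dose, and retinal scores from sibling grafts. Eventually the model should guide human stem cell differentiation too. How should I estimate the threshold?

Your scores can reflect two pathways, because this receptor can suppress Activin/Nodal–Smad2 while only partly blocking BMP, and losing both promotes retina. Blot both phospho-Smads at every dose, normalizing to loading and then to controls. Fit only doses that leave phospho-Smad2 within control variation. If none qualifies, even on diluting further, change inhibitors or model dual inhibition. Labs report mixed results, so check this yourself. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so compare differentiation with and without Activin/Nodal inhibition before extrapolating.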